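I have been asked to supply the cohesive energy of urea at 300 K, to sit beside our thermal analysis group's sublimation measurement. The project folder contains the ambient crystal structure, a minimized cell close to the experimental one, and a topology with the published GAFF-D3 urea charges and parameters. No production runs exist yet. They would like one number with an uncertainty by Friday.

Is there any reason to hold this up over the model? There would be if the topology were LigParGen's version of OPLS-AA. Its charges are calculated for each molecule and come out much stronger for urea than the tabulated ones. They appear to turn the crystal into a dense amorphous solid whose energy can still resemble experiment, and a good minimized cell gives no warning.

My file has the published GAFF-D3 charges, which were optimized for urea. That model holds the experimental packing in short room-temperature runs, which is the use I have for it. I can do the ordinary calculation without auditing charges or screening other force fields.

1. I will replicate the cell about five times in each direction, record the number of molecules N, and minimize.

2. I will equilibrate at 300 K and 1 bar, letting the three axes scale separately, then collect at least 10 ns.

3. As with any crystal run, I will look through the trajectory to confirm order and see that the energy and box lengths have settled. A somewhat high density is normal for these models.

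4. I will simulate one isolated molecule at 300 K with the same parameters, using a stochastic thermostat so that its few degrees of freedom are sampled properly.

5. From the mean potential energies, I will calculate E(crystal)/N − E(isolated molecule). Block averaging will give a standard error for each of the two terms, and I will combine those in quadrature.

6. I will report the magnitude beside the sublimation enthalpy, noting that the enthalpy also includes about RT, or 2.5 kJ/mol, and that my error bar covers sampling only.

Nobody is asking about growth from water, so solution runs can wait. Both jobs can go into the queue today.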